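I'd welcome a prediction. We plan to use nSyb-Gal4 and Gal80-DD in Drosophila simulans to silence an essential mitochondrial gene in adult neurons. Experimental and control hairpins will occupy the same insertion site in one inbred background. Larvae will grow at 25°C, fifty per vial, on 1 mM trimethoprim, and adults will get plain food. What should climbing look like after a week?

Genetic background is the usual worry with climbing, but your shared strain and insertion site take care of that.

I am more interested in your treating a suppressed activity as zero. Suppression can leave a remainder large enough to produce the very effect being sought. Mouse kidney extracts, for instance, can retain an unidentified native phosphatase despite heat and an inhibitor, and its signal gets attributed to an introduced reporter. Your remainder would be Gal4 activity before eclosion, with its damage attributed to adulthood. I suspect that your flies will climb badly, and that the apparent week of degeneration will partly reflect how they developed.

In D. melanogaster, trimethoprim-stabilized Gal80-DD only partly restrains nSyb-Gal4 at 25°C, and flies can emerge impaired in normal numbers. Your species needs a pilot, so compare larval mitochondrial defects at 18°C and 25°C, each with and without drug, rather than trusting a reporter. Plan on rearing at 18°C with 1 mM trimethoprim, switching to plain food at 25°C at eclosion, and requiring normal day-1 climbing before interpreting any later decline.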